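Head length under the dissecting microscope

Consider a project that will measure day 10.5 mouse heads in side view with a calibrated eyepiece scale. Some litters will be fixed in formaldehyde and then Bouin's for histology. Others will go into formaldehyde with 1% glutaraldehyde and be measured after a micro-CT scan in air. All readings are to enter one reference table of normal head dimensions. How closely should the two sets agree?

They may disagree widely, because the tissue itself changes, whatever instrument measures it. Bouin's after formaldehyde can reduce head length by about one quarter. Glutaraldehyde mixtures reduce it much less, although a head of normal length may still be distorted after an air scan. For scanned litters, 4% formaldehyde with 5% glutaraldehyde limits that distortion.

Outcomes are not uniform across laboratories. Photograph six to ten embryos per protocol under liquid, both fresh and fully processed, and assess dimensions and outline separately. Keep the sets in separate tables until that check justifies correcting and combining them.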